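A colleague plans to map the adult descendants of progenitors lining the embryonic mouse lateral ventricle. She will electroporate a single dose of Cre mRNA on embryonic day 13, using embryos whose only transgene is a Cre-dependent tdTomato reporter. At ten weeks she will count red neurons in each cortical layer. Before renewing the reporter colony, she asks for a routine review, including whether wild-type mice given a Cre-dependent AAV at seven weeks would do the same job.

The reporter colony is needed. Whether a virus could replace it depends on whether the cells of interest will contain Cre when the virus arrives.

Sometimes cells do contain Cre when a marker stain would lead you to think otherwise. In neonatal mouse prefrontal cortex after prenatal valproate, extra neurons lack detectable parvalbumin yet contain Cre driven by the parvalbumin gene. A Cre-dependent virus can reach them without a reporter allele. When a treatment lowers a driver's marker, it therefore makes sense to stain treated and control tissue for Cre before paying for another cross.

These embryos, however, carry no Cre gene. Their whole supply comes from one dose of mRNA, and both the message and its protein will be degraded and diluted long before seven weeks. An adult virus would find no recombinase. The reporter works because Cre removes its stop cassette during the pulse, and the daughter cells inherit the altered DNA.

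The work should proceed as follows.

1. Set up timed matings with homozygous reporter sires, so that every embryo can record the pulse.
2. Electroporate on embryonic day 13, keeping the dose and electrode orientation consistent.
3. Give control embryos the same procedure without Cre mRNA, to measure background fluorescence.
4. Collect a few brains two days later to confirm that recombination occurred in the intended stretch of ventricular wall.
5. Raise the rest to ten weeks, cut evenly spaced sections, and stain for neuronal and layer markers.
6. Count all red cells, then assign their identities and layers. Report proportions for each animal, since electroporation efficiency varies.

The plan is approved as written. Renew the reporter colony and leave the AAV off the order.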